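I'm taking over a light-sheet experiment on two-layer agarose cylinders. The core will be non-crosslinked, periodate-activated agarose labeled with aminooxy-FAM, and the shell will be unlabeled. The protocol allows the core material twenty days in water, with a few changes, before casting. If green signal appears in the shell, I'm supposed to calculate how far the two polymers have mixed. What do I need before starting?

I need evidence that green means polymer. Unbound FAM can outlast that soak and would mimic mixing by diffusing outward. On a confocal, I'll photobleach spots in recast core gel under imaging medium and watch for recovery for up to two hours. A gel spiked with free dye must refill at matching settings. If my sample refills too, I'll dissolve the agarose in DMSO, precipitate it with acetone, leave it overnight in acetone, then rinse, dry and check again. Whichever wash I use, I'll cast cylinders only when the spots stay dark.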